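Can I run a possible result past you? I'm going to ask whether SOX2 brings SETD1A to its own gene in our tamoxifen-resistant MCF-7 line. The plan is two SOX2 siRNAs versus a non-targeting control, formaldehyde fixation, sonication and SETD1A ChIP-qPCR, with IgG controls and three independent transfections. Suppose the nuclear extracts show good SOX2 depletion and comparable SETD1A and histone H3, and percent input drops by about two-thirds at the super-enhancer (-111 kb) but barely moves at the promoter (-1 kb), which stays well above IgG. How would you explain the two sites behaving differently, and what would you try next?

A smaller supply of SETD1A could weaken ChIP without any change in recruitment, particularly at a weakly bound site. However, your extracts show comparable SETD1A, and the promoter retains its signal in the same chromatin. A loss small enough to escape the blot is unlikely to remove two-thirds of the enhancer signal. Transfection lipid, medium and any maintenance tamoxifen are shared with the control, while agreement between two siRNAs argues against off-target effects.

Formaldehyde does more than fix proteins to their own binding sites, since it also captures neighbours across chromatin loops. Some enhancer signal could therefore come from promoter-bound SETD1A, and fall when SOX2 depletion weakens that contact. Such indirect capture is usually less efficient than local crosslinking, so it matters most if the starting enhancer signal is much weaker than the promoter's. It would alter the mechanism, but the association would still depend on SOX2.

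Sonication also shears open and compact chromatin differently, so an enhancer that closes after knockdown could be recovered differently. Using each sample's own sheared input corrects much of this, and IgG tracks sticking to beads. A threefold artefact is unlikely if fragment sizes and input Ct values are similar.

I'd read the result as SOX2 supporting SETD1A association with the super-enhancer, while promoter occupancy is largely maintained by other means. That makes sense because the SOX2 promoter lies in a CpG island, where SETD1A complexes can be held by CFP1 binding to unmethylated CpG and by WDR82 binding to initiating polymerase. Residual SOX2 might also suffice there. Next I'd run SOX2 ChIP at both sites, rescue with siRNA-resistant SOX2, and test association by nuclease-treated co-immunoprecipitation. H3K4me3, H3K27ac and nascent SOX2 RNA would show the functional consequences, since the siRNAs directly degrade the mature message. If the enhancer signal is comparatively weak, add 3C to test the looping explanation.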